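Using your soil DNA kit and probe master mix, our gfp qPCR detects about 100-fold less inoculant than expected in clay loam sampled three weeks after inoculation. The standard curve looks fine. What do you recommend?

My best bet is poor DNA recovery, because clay binds DNA as it is released. If your expected figure comes from the dose applied, though, real decline is just as likely, since inoculants can fall 100-fold in three weeks. A clean standard curve rules out neither.

1. To improve recovery, use no more than 250 mg of soil, bead beat twice for 45 seconds and pool two successive extractions. Adding sterile skim milk at about 20 to 40 mg per gram of soil before lysis helps block binding sites. Include an extraction blank.

2. To check for die-off, plate fresh soil on medium selective for your strain, alongside uninoculated soil. If colony counts and qPCR agree, the decline is probably real, unless both rely on a plasmid that the cells could have lost.

3. Humic inhibitors may be delaying amplification. A tenfold dilution should add about 3.3 cycles, and a much smaller shift indicates inhibition. If the signal is too weak to dilute, compare a known amount of standard in extract and in water. Fix it with dilution, another cleanup or BSA at 0.2 to 0.4 µg/µL.

4. If gfp is on a plasmid, the cells may have lost it. Some wild rhizobia shed even vectors stabilised by RK2 par genes, though loss alone would need about 99% of cells to be plasmid-free to explain your gap. Compare with a strain-specific chromosomal target, or check the fluorescence of colonies recovered without plasmid selection. Identify nonfluorescent ones by strain-specific PCR or fingerprinting, since they could be native bacteria. If the plasmid is being lost, a chromosomal insertion is the lasting fix.

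The quickest way to separate these is to spike uninoculated clay loam with about 10 million counted cells per gram, extract after an hour, and extract the same number of cells without soil. Run both neat and at 1:10. A shortfall in soil that disappears after correcting for dilution is inhibition, while one that persists points to extraction loss. Good recovery leaves die-off or marker loss.

Also check your elution volume and dry weight corrections, and linearise any plasmid standard, as supercoiling can bias the estimate. If recovery stays low, try a phosphate buffer and CTAB extraction, and calibrate against a dilution series of cells spiked into this soil. Next time, freeze day-zero samples as your baseline.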